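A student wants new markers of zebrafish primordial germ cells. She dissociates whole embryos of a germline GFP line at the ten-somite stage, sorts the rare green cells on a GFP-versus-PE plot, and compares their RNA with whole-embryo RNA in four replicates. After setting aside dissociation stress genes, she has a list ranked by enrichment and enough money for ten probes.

**1. At ten somites, what has yet to develop?**
The embryo has no differentiated gut or enzyme-producing pancreas.

**2. Why does that matter?**
In older larvae, digestive cells can pass a fluorescence gate. Their abundant, organ-exclusive transcripts can then outrank real markers in a comparison with whole-animal RNA. These embryos contain no such cells.

**3. Which genes should she choose?**
She should work from the top as usual, checking that known germline genes such as ddx4 are enriched and testing the ten best new candidates by in situ hybridization.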